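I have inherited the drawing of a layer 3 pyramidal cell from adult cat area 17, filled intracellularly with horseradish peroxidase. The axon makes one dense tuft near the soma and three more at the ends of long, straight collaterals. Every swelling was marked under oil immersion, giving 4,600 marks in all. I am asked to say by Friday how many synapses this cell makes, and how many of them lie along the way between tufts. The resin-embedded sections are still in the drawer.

On axons like this, only about half of the swellings along the straight links form synapses. The others hold mitochondria but no vesicles. Inside the clusters almost every bouton is synaptic, so equating marks with synapses would be fine there, but would inflate my between-cluster answer about 1.8-fold. The drawing shows that the links have fewer swellings, but cannot show that each is also less likely to be a synapse.

My main job is therefore to divide the axon into branched, bouton-rich clusters and straight, sparsely beaded links, and tally them separately. I will record swelling sizes and the inclusion threshold, since many linking swellings are tiny and the conversion probably depends on which were counted.

Then I calculate S = N × p for each compartment, where N is the swelling count and p is the synaptic fraction, about 1 for clusters and 0.55 for links. If 400 marks fall on links, that gives 220 synapses there and 4,420 overall.

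Next I vary the linking p from 0.4 to 0.7, which would give 160 to 280 linking synapses and a total of 4,360 to 4,480. The whole-cell answer would barely move, while the answer to the second question would nearly halve. The factor rests on little material, so the real uncertainty may be wider. I will apply it whether or not a link looks myelinated, because the shortfall is not known to be confined to myelinated stretches.

If I can get electron microscope time, I will preselect swellings of all counted sizes from both compartments in several cells, and follow each through complete serial sections for vesicles and a postsynaptic density. Nonsynaptic ones stay in the denominator, and I will compare cells before pooling.

My report will adjust synapse numbers only. I have no grounds for calling the linking synapses weaker.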